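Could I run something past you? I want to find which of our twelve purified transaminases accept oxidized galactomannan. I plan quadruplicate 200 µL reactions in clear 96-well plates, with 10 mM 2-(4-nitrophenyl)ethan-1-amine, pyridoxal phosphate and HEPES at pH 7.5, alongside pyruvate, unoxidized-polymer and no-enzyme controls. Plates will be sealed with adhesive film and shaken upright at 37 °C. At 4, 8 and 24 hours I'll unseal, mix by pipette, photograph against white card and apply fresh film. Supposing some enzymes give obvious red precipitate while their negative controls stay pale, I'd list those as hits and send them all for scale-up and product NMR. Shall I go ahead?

The red colour is a step removed from the product you want, so I'll start with where it comes from. Transamination turns the nitrophenylethylamine into an aldehyde, which condenses with remaining amine and precipitates. Colour therefore reports donor consumption, and I need to consider whether that could happen without the polymer accepting an amino group.

An enzyme could deaminate some donor using only the added pyridoxal phosphate, or a keto acid carried through purification. Either route would also colour that enzyme's unoxidized-polymer wells. The polymer's aldehydes could form imines directly with the donor, and leftover oxidant or oxidizing enzyme might attack it, but those reactions would show in the no-enzyme wells containing oxidized polymer. Your requirement for pale negatives covers these possibilities.

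Small aldehyde fragments released during oxidation are harder to exclude, since they could act as acceptors and pass both controls. That would matter if colour were your final evidence of polymer amination. However, every hit goes to product NMR, so the likely cost is an unproductive scale-up.

Could real activity be hidden? Galactomannan can be viscous and hazy, and precipitate settles unevenly, which would trouble an absorbance reading. Obvious red material should still be visible after mixing, and removing the film keeps condensation out of the photograph. Fresh seals limit evaporation, while upright shaking limits transfer between wells. An enzyme that cannot use this donor should also stay pale with pyruvate, marking its result as uninformative. Slow enzymes might be missed, but that would not undermine the positives.

I would go ahead as planned. I'm fairly confident that your controls cover the likely sources of misleading colour, and the remaining uncertainty about product identity is what the NMR is there to resolve.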